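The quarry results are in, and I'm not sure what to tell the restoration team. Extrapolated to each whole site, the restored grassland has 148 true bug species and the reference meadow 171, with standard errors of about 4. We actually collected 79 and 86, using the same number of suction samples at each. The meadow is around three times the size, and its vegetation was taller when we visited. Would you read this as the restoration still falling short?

Not on these numbers. The whole-site totals favour the meadow because it is larger. Under a logseries, tripling the area adds about 1.1 times alpha species, so an alpha near 20 would explain almost the entire gap.

The standard errors also look too small. At that alpha, 4 is about what Fisher's variance for a species count gives (alpha × ln 2), and it ignores how little of each site you sampled. If it was used, recompute from the observed counts and areas. I'd expect 12 to 14, putting the gap of 23 within sampling error.

The fairer comparison is 79 against 86, which could easily be sampling noise. However, suction is less efficient in tall vegetation, so the meadow may be undercounted.

I'd do the following before giving a verdict:

1. Compare the sites at equal sample coverage in iNEXT, using presence per sample, and put an interval on the difference. If you need projections, use the same area for both.
2. Check whether the meadow samples were spread more widely, since that alone picks up more species. If so, compare similarly sized blocks.
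3. Compare composition, especially grassland specialists and flightless species. Missing specialists despite their host plants being present would suggest slow colonisation, while missing hosts would point to seeding or management.
4. If it remains unclear, resample both in early and late summer in dry weather, adding sweep netting and recording sward height.

For now, tell the team: "With equal effort, we found about 92% as many species in the restoration as in the meadow. That is encouraging, though we haven't yet shown that the same community has returned."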